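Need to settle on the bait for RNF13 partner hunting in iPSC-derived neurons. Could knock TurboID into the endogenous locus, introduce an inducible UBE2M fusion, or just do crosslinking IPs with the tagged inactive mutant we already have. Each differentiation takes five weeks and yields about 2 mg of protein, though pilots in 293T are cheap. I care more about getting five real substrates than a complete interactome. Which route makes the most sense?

The inducible UBE2M fusion best suits your goal, provided it passes a 293T pilot. It favours proteins positioned for modification, and the covalent tag survives the harsh washes membrane proteins need. Endogenous TurboID would probably give weak signal from 2 mg, much of it from endosomal bystanders.

In one design, keep RNF13's signal peptide, PA domain and transmembrane segment, disable E2 binding by the RING, and put UBE2M on the cytosolic side. Anchored fusions can express yet barely label, so also fuse two short RING-free pieces of the cytosolic tail, though these may miss substrates recognised in the lumen or bilayer. Try two linkers with biotin-tagged NEDD8, comparing against catalytically dead UBE2M (C111S) and an unrelated endosomal fusion (unfused UBE2M for the fragments). Check localisation of the anchored versions, but choose by total conjugates and selective labelling of a reported substrate at your real neuronal input, roughly 0.6 mg per condition.

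If that works, make safe-harbour lines and check induction after differentiation, since Tet promoters often silence in neurons. Stagger three differentiations a week apart, induce for about 24 hours, and analyse denaturing pulldowns by DIA. Take the best ten candidates into ubiquitination assays with full-length wild-type versus inactive RNF13, then confirm them by knockdown in neurons.

If the pilot fails after six weeks, use crosslinking IPs with your existing mutant, which could also catch partners lacking accessible cytosolic lysines.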